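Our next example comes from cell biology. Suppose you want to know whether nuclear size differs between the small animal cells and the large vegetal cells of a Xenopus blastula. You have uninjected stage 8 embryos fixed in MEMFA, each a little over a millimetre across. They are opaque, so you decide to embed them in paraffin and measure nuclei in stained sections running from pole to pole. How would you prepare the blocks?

Most of you would clear for half an hour, fearing brittleness, but that judges by diameter and overlooks the yolk. Dense yolk may hold on to alcohol, keeping wax out of the very cells you need. That explanation is untested, but much longer clearing is reported to make these embryos cut better. So, after an hour each in absolute ethanol and isopropanol, leave them in xylene for 12–16 hours. Then infiltrate for one hour at 65°C. The evidence is one laboratory's experience, so try spare embryos and your nuclear stain first.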